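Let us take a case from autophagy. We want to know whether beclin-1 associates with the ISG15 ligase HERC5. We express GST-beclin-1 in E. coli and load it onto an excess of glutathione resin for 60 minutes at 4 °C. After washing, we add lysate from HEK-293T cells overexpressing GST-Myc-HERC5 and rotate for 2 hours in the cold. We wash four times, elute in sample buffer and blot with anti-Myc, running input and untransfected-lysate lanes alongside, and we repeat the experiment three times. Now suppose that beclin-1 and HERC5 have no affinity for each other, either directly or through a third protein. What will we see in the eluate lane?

I notice that both proteins carry GST, so I need to count the free sites on the resin. A typical 20 µl bed holds roughly 100 to 200 µg of GST protein, while the bait might occupy 5 to 20 µg. Most sites remain empty, and the lysate probably brings only a microgram or so of GST-Myc-HERC5.

Could cellular glutathione block those sites' use? A few millimolar in cells becomes roughly 0.1 mM after lysis, against about 10 mM used for elution, so it will compete only weakly. Two hours is ample for binding, and four washes will leave the prey attached just as they leave the bait. GST dimerisation could add a little, but direct capture is sufficient.

I therefore expect a clear anti-Myc band at roughly 145 kDa in the eluate, matching the input, in all three repeats, despite there being no interaction. The untransfected lane will lack it, which makes the false positive look convincing. Resin alone or GST-loaded resin, given the same lysate, would reveal the same band. To test the association, I would use Myc-HERC5 without GST and compare GST-beclin-1 beads with GST-only beads.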